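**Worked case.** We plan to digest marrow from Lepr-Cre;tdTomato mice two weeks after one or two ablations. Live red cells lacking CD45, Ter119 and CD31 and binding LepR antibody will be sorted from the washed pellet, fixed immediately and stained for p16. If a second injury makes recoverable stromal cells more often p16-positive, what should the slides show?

An inherited label invites caution, because lasting signals can describe a state that is over. Citrus stems on infected roots can test positive for bacterial DNA without being infectious, probably in part because dead bacteria still register.

For that error to arise here, cells that have left the stromal state must enter the count. They do in sections of repeatedly injured marrow, where red adipocytes carry most of the lineage's p16 and must be scored apart from stroma.

These slides, however, hold pelleted cells selected for present LepR protein. Mature adipocytes float away, and immediate fixation leaves no time for more to form. The supposed change should therefore appear as a higher positive fraction after two injuries. Count as usual, compare mice, and report the result for recovered stroma.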